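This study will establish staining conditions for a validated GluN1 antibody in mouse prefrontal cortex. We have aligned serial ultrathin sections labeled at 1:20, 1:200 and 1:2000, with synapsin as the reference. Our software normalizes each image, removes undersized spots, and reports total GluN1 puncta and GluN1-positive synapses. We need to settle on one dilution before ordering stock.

The primary outcome will be synapse density, calculated as detected synapses divided by imaged volume. We will adopt the greatest dilution that preserves it, accepting losses only for a substantially better synaptic fraction (detected synapses divided by GluN1 puncta).

Fraction alone cannot guide this choice, because synaptic and nonsynaptic puncta tend to vanish together under this processing. It can hold steady across our range while density drops by half or more. Because support for that pattern is limited, we will plot both against dilution. Any comparison between GluN1 antibodies will rest mainly on fraction.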